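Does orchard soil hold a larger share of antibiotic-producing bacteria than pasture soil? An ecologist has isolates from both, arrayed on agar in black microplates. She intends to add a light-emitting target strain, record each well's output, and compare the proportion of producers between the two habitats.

Most people would overlay the target in agar and count wells that lose half their light. Consider what that count contains:

Apparent prevalence = p × s + (1 − p) × c.

Here p is true prevalence, s is the chance of detecting a producer, and c is the chance of miscalling a nonproducer.

An overlay can lower s. When an antibiotic diffuses poorly, target cells survive around the wall, and their glow dominates the whole-well reading. A halfway cutoff raises c, because competitors also dim the target. Habitats could then differ merely in antibiotic chemistry or growth rate.

To protect s, add the target in nutrient broth, 100 µL at 5 × 10^5 CFU/mL. To shrink c, read after 24 to 48 humidified hours at 30°C and count only wells at background, meaning at most the mean of target-free blanks plus four standard deviations.

These error rates are not well established, so include known nonproducers and a hydrophobic-antibiotic producer. Confirm hits separately, then compare the proportions as strong producers against this target, since weak ones go uncounted.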